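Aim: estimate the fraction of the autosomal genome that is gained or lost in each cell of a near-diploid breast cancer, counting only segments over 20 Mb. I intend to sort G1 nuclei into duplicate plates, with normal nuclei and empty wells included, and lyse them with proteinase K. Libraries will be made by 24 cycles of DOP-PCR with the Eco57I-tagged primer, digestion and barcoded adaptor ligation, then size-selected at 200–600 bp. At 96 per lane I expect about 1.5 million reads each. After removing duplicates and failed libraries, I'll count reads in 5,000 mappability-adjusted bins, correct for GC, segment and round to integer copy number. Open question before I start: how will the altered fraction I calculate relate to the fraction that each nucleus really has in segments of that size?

The scale of the measurement sets how large an artefact must be. Each bin covers roughly 0.6 Mb and receives about 300 reads before filtering, perhaps 150–200 afterwards. A 20 Mb segment therefore contains about 35 bins and several thousand reads. A true single-copy change shifts that count by 50%, and a false integer call needs a sustained shift of about 25%.

The tagged primer will favour some priming sites, and 24 cycles will magnify that preference. However, each segment averages thousands of amplicons, so most of the unevenness cancels. The broad component largely follows GC content and is corrected, while any reproducible remainder will appear in the normal nuclei. A residual bias of 25% across 20 Mb is unlikely.

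Eco57I also does more than remove the primer, since it can cut its recognition sites within the amplified human DNA. Such sites occur roughly every one to two kilobases, so some amplicons will be shortened and lost at the 200–600 bp selection. This loss depends on sequence, is the same in tumour and normal nuclei, and is spread throughout the genome. It costs some library complexity but preserves the proportionality between reads and copies.

Sorting and lysis could matter if a nucleus were damaged or incompletely digested, and active proteinase K would attack the polymerase unless given the usual heat inactivation. These faults mostly produce failed or conspicuously noisy libraries. G1 gating largely removes replication-related differences, although normal stromal nuclei will share the gate and correctly score near zero.

The calculated fraction should therefore closely match each nucleus's true fraction in autosomal segments over 20 Mb, probably within a few percentage points as a rough estimate, with no substantial systematic inflation or deflation. The near-diploid baseline makes scaling and rounding reliable. The remaining differences will come mainly from boundary placement, poorly mappable regions and segments lying very close to the 20 Mb cutoff.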